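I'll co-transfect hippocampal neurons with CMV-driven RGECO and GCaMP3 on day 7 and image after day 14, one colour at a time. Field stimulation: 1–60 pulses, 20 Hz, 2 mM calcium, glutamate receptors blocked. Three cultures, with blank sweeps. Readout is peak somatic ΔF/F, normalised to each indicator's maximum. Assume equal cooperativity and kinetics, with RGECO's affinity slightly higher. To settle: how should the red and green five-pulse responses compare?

The signal begins with calcium entering through voltage-gated channels during each evoked spike, with receptor blockade suppressing recurrent excitation. That calcium is pumped out, sequestered, or bound by native buffers and the two indicators. Competition between the indicators is real, and strong CMV expression could appreciably shrink and prolong the transient. However, both sample the same remaining free calcium. Reversing their order would require them to experience different transients, which shared buffering does not produce.

Bound indicator then becomes fluorescence. Some RGECO may remain immature or collect in lysosomes, where it glows without responding. This inflates resting fluorescence and lowers raw ΔF/F, but a constant contribution cancels on normalisation, as do differences in expression and dynamic range. Blank sweeps account for bleaching, while imaging one colour at a time largely avoids blue-light photoactivation of RGECO during red recordings.

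Finally, each peak is divided by that indicator's maximum, presumably the response near 60 pulses. This need not represent full saturation. With equal cooperativity and kinetics, the higher-affinity indicator still completes a larger fraction of its rise at any intermediate calcium level. As a rough illustration, with a Hill coefficient of two, negligible resting binding and a saturating maximum, a 15% lower dissociation constant gives 0.31 where the other indicator gives 0.25.

The normalised five-pulse responses should therefore be similar, with red slightly larger than green. The gap may be too small to resolve in three cultures, and co-expression should not reverse it.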